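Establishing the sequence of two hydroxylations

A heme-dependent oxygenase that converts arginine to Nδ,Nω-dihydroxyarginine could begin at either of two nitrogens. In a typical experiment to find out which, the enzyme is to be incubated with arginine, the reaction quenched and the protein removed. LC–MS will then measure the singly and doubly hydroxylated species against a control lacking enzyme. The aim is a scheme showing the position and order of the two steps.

It is tempting to give every singly hydroxylated species a place in the scheme, but the mixture continues to change after quenching. At room temperature, the supernatant loses all its dihydroxyarginine within a week while the combined monohydroxy signal rises. Stored samples therefore understate double hydroxylation. The final product probably breaks down into compounds that pass for intermediates. A control lacking enzyme contains none of this product and cannot reveal its decay.

Test the sample itself as follows.

1. Divide freshly quenched, protein-free supernatant into sealed replicate aliquots, including an internal standard to correct for evaporation and instrument drift.
2. Analyze one set immediately. Keep the others at room temperature, and analyze them after one assay duration and after one week.
3. Measure the dihydroxy product and each monohydroxy isomer separately. The Nδ and Nω isomers coelute, but can be distinguished by MS/MS fragments matched to synthetic standards.
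4. Compare each isomer's gain over one assay duration with its level in the fresh sample. An isomer that grows fast enough to explain that level, as the dihydroxy product declines, is probably a breakdown product.
5. Where growth is too slow, sample early in the reaction to look for direct formation. An isomer that appears before any dihydroxy product can be read as an enzyme product.

The fourth step carries the most weight, since a gain over a week does not show what happens within the span of an assay.

In the reaction itself, the Nδ isomer forms faster and is likely the true intermediate. The Nω isomer probably arises by breakdown, although slower direct hydroxylation may supply it. Feeding either isomer to the enzyme shows whether it is accepted, but not whether it is made from arginine.

If the aliquots change on standing, first try a brief, uniform delay before every injection. Draw the scheme from promptly analyzed, isomer-resolved time courses, and leave the minor isomer's origin unassigned until the comparison is complete.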